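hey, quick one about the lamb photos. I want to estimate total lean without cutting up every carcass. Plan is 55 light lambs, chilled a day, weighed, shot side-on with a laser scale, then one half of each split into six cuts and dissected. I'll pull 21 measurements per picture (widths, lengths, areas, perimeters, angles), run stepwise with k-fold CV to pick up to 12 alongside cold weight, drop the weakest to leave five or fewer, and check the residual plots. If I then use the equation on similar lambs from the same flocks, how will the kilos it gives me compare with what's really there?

They should come out close to the real kilos, with little consistent bias either way. As a rough guess, expect a typical miss of around 5%, or about 0.3 kg on a carcass with 6 kg of lean. Batch averages will be closer.

Cold weight does most of the work, because lean is a fairly steady share of a light lamb's carcass, and the photos add a correction for shape. Could cutting to five measurements lose anything useful? Only if the dropped ones carried substantial information of their own, and widths, lengths, areas and perimeters from one outline largely repeat each other and the weight. With 55 lambs, a twelve-measurement equation is more likely to fit noise, so the smaller one should predict about as well or better.

Errors on new lambs will probably run a little above the CV figure you used to choose the variables. For the same flocks, weight range and photo setup, go ahead and use it, doubling the dissected half's lean to get whole-carcass kilos.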